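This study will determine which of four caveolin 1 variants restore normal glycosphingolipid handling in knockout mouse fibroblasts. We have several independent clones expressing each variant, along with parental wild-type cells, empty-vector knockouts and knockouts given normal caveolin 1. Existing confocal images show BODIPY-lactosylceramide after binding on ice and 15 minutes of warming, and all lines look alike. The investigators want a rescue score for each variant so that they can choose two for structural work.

Rescue can be scored only where the reference lines differ. The existing images would make even an inactive variant look normal. Caveolae are a slow, minor route, and the sorting defect appears after hours of lipid excess. A longer chase after cold binding adds no lipid and will not be substituted for loading.

1. Keep cells in 5 µM albumin-complexed BODIPY-lactosylceramide for 3 hours at 37 °C.
2. Wash and chase in probe-free medium for 1 hour at 37 °C. Add 20 nM LysoTracker Deep Red toward the end, and image live.
3. Calculate F for each cell as BODIPY intensity within the LysoTracker mask divided by whole-cell intensity, both background corrected. Estimate chance overlap by displacing one channel further than a punctum's width. Average by clone.
4. Measure retained probe by flow cytometry in parallel dishes.
5. Repeat cold binding and 15-minute uptake alongside. Agreement among lines argues against unequal labeling or early trafficking.
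6. Check the reference lines first, since results from other laboratories are mixed and the supporting localization evidence is largely qualitative. Empty-vector cells should show higher F, greater retention and a depleted perinuclear pool, and normal caveolin 1 should reverse these changes. Identify that pool with a Golgi marker. If the references overlap, vary concentration and duration separately and withhold scoring.
7. Confirm similar probe metabolism by thin-layer chromatography and similar lysosomal function with a cathepsin substrate.
8. Exclude a dye artifact by loading 5 µM unlabeled GM1 with 0.2% albumin for 3 hours, then seeking inclusions with 0.5 µM Nile red.
9. Calculate rescue as (F of empty vector − F of variant) / (F of empty vector − F of normal caveolin 1). Zero means no rescue and one means full rescue. Report variation among clones and their expression levels.

The ranking will apply to lipid-loaded cultures. Its relevance at normal lipid levels is unknown.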